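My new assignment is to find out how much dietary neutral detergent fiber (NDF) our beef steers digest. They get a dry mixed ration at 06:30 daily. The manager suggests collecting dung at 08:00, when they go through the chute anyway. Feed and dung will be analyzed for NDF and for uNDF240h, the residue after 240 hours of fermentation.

Fecal uNDF240h cycles daily in dairy cows fed this way, pulling calculated digestibility lowest 0–4 hours after feeding and highest near 12. Our 08:00 slot could therefore read low. I will provisionally sample for three days at 14:30, eight hours after feeding, or average 12- and 24-hour samples. On a dry basis, digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. The evidence is thin and steers may differ, so I will first measure their curve at 2–3 hour intervals around the clock.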